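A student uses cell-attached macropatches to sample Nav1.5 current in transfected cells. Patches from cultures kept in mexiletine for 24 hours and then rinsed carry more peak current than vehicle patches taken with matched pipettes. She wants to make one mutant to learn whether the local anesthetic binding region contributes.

A drug's slow enhancement of current can require a different residue from the one that dominates its immediate block.

**Which mutant should she make?** She should make Y1767A. F1760A weakens acute block but retains mexiletine's enhancement, so it could falsely exclude the region.

**What should she compare?** She should compare drug-to-vehicle current ratios between constructs after washout, expecting above one for wild type and about one for Y1767A.

**Would that outcome prove binding?** It would only support it. Altered folding or gating could also explain the loss, so she should check expression and availability.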